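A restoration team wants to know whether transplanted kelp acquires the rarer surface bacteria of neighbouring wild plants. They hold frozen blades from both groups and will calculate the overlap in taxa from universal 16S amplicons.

Overlap depends on detection. A taxon at bacterial frequency p yields about Np(1 − f) reads, where N is depth and f is the chloroplast fraction. Swabbing breaks host cells and raises f, hiding shared taxa. Therefore, shake thawed blades in buffer with 1% detergent–enzyme biofilm remover, clear debris at 300 × g, and pellet the supernatant's bacteria at 10,000 × g. Bead-beating kits can also raise f, while kelp inhibitors reduce N, so try QIAamp Fast DNA Stool despite its low yield. Evidence is limited, so confirm both quantities on triplicate pieces.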